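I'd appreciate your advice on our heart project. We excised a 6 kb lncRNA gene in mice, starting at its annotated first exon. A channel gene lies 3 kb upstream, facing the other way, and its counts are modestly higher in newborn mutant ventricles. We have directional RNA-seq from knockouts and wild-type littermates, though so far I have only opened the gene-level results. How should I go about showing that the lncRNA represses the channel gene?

First find out where the extra reads begin. Your excision may have spared an unannotated antisense promoter while removing its terminator, sending RNA into the channel gene despite its orientation. Gene totals would conceal that.

Display unique ventricular reads separately for each strand and genotype, across both flanking genes, zoomed in on faint signal. Identify wild-type transcripts that start outside the excision and end within it, then follow them in the knockout. If one reaches the channel gene, confirm it by strand-specific RT-PCR and report an allele effect, leaving repression unproven.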